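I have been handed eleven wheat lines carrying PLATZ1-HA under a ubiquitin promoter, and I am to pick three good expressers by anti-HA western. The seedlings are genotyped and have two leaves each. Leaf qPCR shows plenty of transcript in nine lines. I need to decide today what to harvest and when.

Leaf clippings would be easiest, but the qPCR only tells me that the RNA is there. PLATZ1 can be undetectable in expanded leaves, apparently because the proteasome removes it, while accumulating where the native gene is most active. I could throw out good lines that way.

I will wait until about four leaves (Waddington 3), peel the leaves away, and take the apex with the unelongated nodes below it. Stems just starting to elongate, with their nodes, are my fallback. Dissection destroys the shoot, so I must reserve positive siblings for seed.

The evidence for this tissue difference is limited, so I will first blot apex beside leaf, with nontransgenic samples of both and transfected protoplasts as a positive control, looking for 32 kDa. Then I can compare all eleven at one stage in whichever tissue works.

For lines with RNA but no band, I will give living leaf protoplasts 50 µM MG132 or DMSO alone and extract at zero, two and four hours. A band only with MG132 would suggest turnover. My final three will still need an activity test.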